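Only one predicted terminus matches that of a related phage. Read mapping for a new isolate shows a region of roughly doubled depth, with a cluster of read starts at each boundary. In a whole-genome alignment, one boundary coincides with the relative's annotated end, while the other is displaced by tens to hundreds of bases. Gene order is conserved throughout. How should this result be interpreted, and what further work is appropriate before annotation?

This most likely represents a direct terminal repeat, since doubled depth bounded by two read-start clusters is the expected signature. The displacement may be real, as related phages often differ this much while retaining gene order. However, if it makes your repeat shorter, the prediction may fall short of the true end. In Ion Torrent fragment libraries, even a sharp peak matching the depth step can lie tens of bases inside one end while the other is exact, possibly because terminal DNA is lost. Until confirmed, treat your boundaries as approximate and any Ion Torrent repeat length as a likely minimum.

Check how the relative's ends were determined, since many are inferred by similarity and may be wrong. Then align the two repeat regions. An internal indel with conserved terminal sequences explains a length difference simply, whereas a boundary in different sequence suggests a shifted end or an annotation error. Finding the relative's verified terminal sequence just beyond your boundary suggests that your prediction falls short.

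To exclude a mapping artefact, remap reads with only adapters removed to a reference with the repeat placed centrally. Expect forward-strand starts at the left boundary and reverse-strand starts at the right, each coinciding with the depth step. PhageTerm can test this, provided the library was randomly fragmented and adapter-ligated.

Confirm both ends by run-off Sanger sequencing on about 1 µg virion DNA. Place outward-facing primers 150 to 250 bases inside each predicted end and read well past it. Primers within the repeat bind both copies, so expect the signal to roughly halve at the terminus instead of stopping cleanly. Discount any untemplated final A. If the drop is unclear, sequence adapter-ligated junctions instead.

Finally, recalculate the repeat length from the confirmed ends, orient the genome like the relative, include the repeat at both ends, and annotate both copies with the supporting method stated.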